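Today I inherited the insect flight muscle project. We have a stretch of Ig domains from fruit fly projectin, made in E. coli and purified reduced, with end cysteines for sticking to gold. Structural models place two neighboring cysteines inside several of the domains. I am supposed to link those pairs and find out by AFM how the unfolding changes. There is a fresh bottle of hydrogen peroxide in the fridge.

Being neighbors won't ensure that these cysteines react. Inside a fold, they could sit in peroxide for days and stay mostly reduced, so I need copper. I'll remove reductant and EDTA, then combine 1 mM CuCl₂ with 0.3% peroxide overnight, keeping one aliquot cold and another at room temperature. Afterward, 20 mM TCEP for 30–60 minutes on ice should free my anchors and leave buried bonds intact, ready for gel filtration. I'm borrowing titin conditions, so I'll check mass and aggregation and look for shorter steps than untreated protein gives.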